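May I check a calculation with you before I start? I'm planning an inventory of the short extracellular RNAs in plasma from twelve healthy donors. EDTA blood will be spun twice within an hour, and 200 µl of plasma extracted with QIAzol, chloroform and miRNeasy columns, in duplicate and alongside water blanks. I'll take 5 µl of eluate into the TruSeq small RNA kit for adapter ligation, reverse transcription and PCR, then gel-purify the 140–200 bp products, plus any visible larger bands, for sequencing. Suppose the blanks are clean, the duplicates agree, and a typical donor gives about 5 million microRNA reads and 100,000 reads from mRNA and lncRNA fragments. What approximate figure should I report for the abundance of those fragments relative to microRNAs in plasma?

Your arithmetic gives 100,000 divided by 5 million, or 2%, but that describes plasma only if both kinds of molecule have similar chances of becoming a read. It helps to follow each through the protocol.

A microRNA is cut by Drosha and Dicer, leaving a 5′ phosphate and a 3′ hydroxyl. It sits protected in Argonaute while the blood waits and spins, and reaches the ligation with exactly the ends TruSeq needs. An mRNA fragment has typically been cut by RNase A family enzymes, which leave a 5′ hydroxyl and a 2′,3′-cyclic or 3′ phosphate. EDTA doesn't stop those enzymes, so cutting can continue on the bench. QIAzol stops it, but neither extraction nor the column repairs the ends. The fragment then cannot accept either adapter, is never amplified, and is absent from every band you excise.

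For 2% to hold, most fragments would need microRNA-like ends, and in plasma probably only a small minority do. As an illustration, if one in ten were ligatable the ratio would be 20%, and if one in a hundred were, it would be 200%. Clean blanks and matching duplicates cannot reveal a loss that happens identically each time.

I wouldn't report any figure for plasma abundance from this design. You can say that these fragments yield about 2% as many reads as microRNAs among RNAs with a 5′ phosphate and 3′ hydroxyl, and that this probably underestimates them substantially. To get closer, split each eluate and treat half with T4 polynucleotide kinase, using conditions that both remove 3′ phosphates and, with ATP, add 5′ phosphates. Include varied synthetic spike-ins carrying each type of end to measure recovery, and sequence more deeply, since rRNA fragments will surge. Filter out structural RNAs and repeats before counting, and treat the resulting ratio as approximate.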